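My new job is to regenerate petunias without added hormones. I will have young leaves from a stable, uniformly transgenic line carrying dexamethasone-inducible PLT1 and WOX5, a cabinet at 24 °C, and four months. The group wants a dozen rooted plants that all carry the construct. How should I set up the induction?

The usual fear would be untransformed escapes, but every starting cell in this line carries the construct.

What I do have to choose is how much tissue to stimulate, and for how long. Mixing inducer into the agar would mean all of it, for weeks. Processes that build ordered structures often do best at moderate drive and become disorganised beyond it. I remember that in mass spectrometry imaging, a little peracetic acid in the sprayed coating improves salicylate detection, while slightly more is worse than none. Coarser crystals are probably part of the reason.

My equivalent would be leaves crowded with promising growth and nothing to pot. Tomato with these genes does exactly that on 10 µM dexamethasone medium, stalling at the globular stage. A bead gives it fewer embryos, but they can become plants. The explanation is unsettled, and I can only suspect that petunia behaves alike, so I'll try both.

I'll drip 10 µl drops of sterile 1.6% alginate into 1% calcium chloride, equilibrate the beads in medium for over an hour, and load them in medium with 10 µM dexamethasone. Two hours is my guess for loading. Each leaf will get one bead on its upper surface, on inducer-free agar. Alongside, I'll run solvent-only beads and a few leaves on inducing medium, and choose by cotyledonary embryos and rooted plants per explant.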